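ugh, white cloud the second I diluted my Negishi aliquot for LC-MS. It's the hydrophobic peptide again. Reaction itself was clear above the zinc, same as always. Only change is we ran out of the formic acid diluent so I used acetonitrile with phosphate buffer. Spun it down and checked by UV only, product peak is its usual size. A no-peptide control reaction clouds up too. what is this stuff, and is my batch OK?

It's almost certainly zinc phosphate, and your batch should be fine. The reaction contains dissolved zinc salts, which stay soluble in formic acid diluent but precipitate immediately with phosphate. Buffer salt can also come out if the acetonitrile content is high. The cloudy control shows that the peptide isn't needed to make the solid, and the normal product peak suggests little was carried down with it. Only the aliquot met the phosphate, so carry on with the batch as usual.

If you want to check, add a little dilute acid to the pellet. Zinc phosphate will dissolve in that but not in plain water, whereas buffer salt dissolves in water alone.

Keep that sample off the MS, even after spinning, because phosphate is nonvolatile and fouls the source. Take a fresh aliquot into acetonitrile and water with 0.1 to 1% acetic acid, or 0.1% TFA if you can tolerate some signal suppression. Keep your usual acetonitrile proportion so the peptide stays dissolved, spin it, and divert the early salt front to waste.

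Flush the system you used for the UV run with about 10% acetonitrile in water before going to high organic, and leave phosphate out of the workup too.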